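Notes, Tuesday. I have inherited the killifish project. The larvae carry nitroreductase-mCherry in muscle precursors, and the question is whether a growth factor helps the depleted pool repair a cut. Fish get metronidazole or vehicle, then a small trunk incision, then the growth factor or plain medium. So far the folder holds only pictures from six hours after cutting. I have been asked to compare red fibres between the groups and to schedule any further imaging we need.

If I count these pictures as they stand, I could credit the growth factor with repair when I am really counting damaged fibres. In zebrafish, injured fibres can go briefly red after ablation, apparently by soaking up mCherry from dying cells. No fusion is required. My vehicle fish won't reveal this, and neither will uncut muscle, because both conditions must coincide.

For now I can only call red fibres confined to the cut possible uptake, with earlier labelling not ruled out.

I need fresh stacks of the same cut and uncut myotomes in every group, at identical settings: after treatment but before cutting, a few hours later, then daily for about three days. I'll exclude and report fibres that start red, and those that redden early, only at ablated wounds, and fade. My comparison will use only later, lasting label, with vehicle fish defining "later".

The mechanism is unproven, and killifish may differ. I'll check for that early rise and fade, and film doubtful fibres every ten minutes to see whether a cell really merges.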